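A neuron that keeps firing after twenty minutes in a channel blocker seems not to need that channel. In thick spinal cord slices at room temperature, that inference can be wrong. The blocker ZD7288 needs up to about ninety minutes there, probably in part because it reaches deep cells slowly. An exposure that is ample in one preparation can end before another has had time to respond.

Try the following exercise.

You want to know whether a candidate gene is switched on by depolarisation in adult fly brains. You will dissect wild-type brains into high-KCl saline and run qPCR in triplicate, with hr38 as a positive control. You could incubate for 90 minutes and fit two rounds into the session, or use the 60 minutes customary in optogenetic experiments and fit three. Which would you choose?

To solve this, notice that the shorter time earned its reputation with a different stimulus. Whenever a cutoff moves to a slower setting, unfinished responses get counted as negatives. Here the optogenetic hour stands where the brief drug exposure stood, and your candidate could be dismissed just as the neuron's channel was. A third round would repeat the same underestimate. Don't assume slow penetration, however. KCl depolarises neurons promptly, and why transcription lags is unknown.

Choose 90 minutes. It is a particular fact about dissected fly brains that KCl induces activity genes more slowly than light- or heat-driven firing. After an hour, even hr38 has risen only about 2.5-fold, and the marker sr about 1.5-fold. Use 85–90 mM KCl, removing as much NaCl as you add KCl, and include time-matched saline and freshly dissected controls. Keep the brains in KCl for the full 90 minutes, then lyse immediately.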